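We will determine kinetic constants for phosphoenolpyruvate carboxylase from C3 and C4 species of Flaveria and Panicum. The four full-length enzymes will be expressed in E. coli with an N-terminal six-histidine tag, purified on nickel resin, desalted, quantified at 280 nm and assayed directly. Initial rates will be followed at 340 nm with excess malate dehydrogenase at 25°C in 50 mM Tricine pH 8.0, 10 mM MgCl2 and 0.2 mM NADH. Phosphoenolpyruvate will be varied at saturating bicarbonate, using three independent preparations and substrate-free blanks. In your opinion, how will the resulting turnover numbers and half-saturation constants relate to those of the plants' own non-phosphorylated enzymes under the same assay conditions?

My first thought is the tag, because the N-terminus of plant phosphoenolpyruvate carboxylase carries the regulatory serine, and an extension might partly mimic phosphorylation. However, that flexible region mainly tunes malate sensitivity and activity at suboptimal pH, and it lies outside the catalytic site. At pH 8.0, with ample magnesium and no added effectors, I'd expect a small effect, well below the severalfold differences in phosphoenolpyruvate affinity typical of C3 and C4 forms. E. coli also lacks the plant kinase, so the phosphorylation state matches your comparison.

I'd also consider that absorbance at 280 nm counts contaminants and inactive enzyme. A preparation that was 80–90% active carboxylase would understate turnover by 10–20% without shifting half-saturation. That is a modest error for a well-expressed protein, and a gel would reveal gross impurity. Desalting removes the imidazole, while excess malate dehydrogenase captures oxaloacetate promptly.

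I therefore expect both constants to approximate those of the plants' own non-phosphorylated enzymes under these conditions, with turnover numbers perhaps slightly low. The C4 enzymes should retain their higher half-saturation constants for phosphoenolpyruvate in both genera. I'd use a Hill fit wherever the curves are sigmoidal, and I see no need to remove the tag for these measurements.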